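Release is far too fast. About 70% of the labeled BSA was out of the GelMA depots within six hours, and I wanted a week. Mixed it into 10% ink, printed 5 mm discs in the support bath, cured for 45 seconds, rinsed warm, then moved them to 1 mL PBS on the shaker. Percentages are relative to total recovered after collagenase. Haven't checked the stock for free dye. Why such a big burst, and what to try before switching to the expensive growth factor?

Most likely the BSA is simply diffusing out, since GelMA's mesh holds it poorly and gaps between filaments shorten its path. A gelatin microparticle bath may add to this even at full infill, as trapped particles probably melt out and leave pores.

1. Rule out free dye first. Spin stock and release medium through 10 kDa filters, and desalt the stock if fluorescence passes through.
2. Compare printed and cast discs cured for 45 and 120 seconds. Slower release from cast discs implicates print porosity, so cast your depots in that case. Improvement with curing indicates undercrosslinking.
3. If all burst, try 15% GelMA, though a week will probably require binding or encapsulation. Use methacrylated heparin for a heparin-binding factor, or otherwise PLGA microspheres.

Assay the warm rinse too, because your percentages miss that loss. BSA won't predict affinity binding, so for a basic factor, screen with lysozyme before a small trial of the real protein.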